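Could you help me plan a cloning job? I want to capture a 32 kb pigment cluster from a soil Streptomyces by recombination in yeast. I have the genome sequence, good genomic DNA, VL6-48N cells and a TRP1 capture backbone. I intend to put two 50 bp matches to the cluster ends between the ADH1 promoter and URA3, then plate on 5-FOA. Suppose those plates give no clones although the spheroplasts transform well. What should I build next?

Build a vector with 1 kb homology arms on either side of the whole ADH1 promoter–URA3 cassette. In work with closely related Streptomyces clusters in one yeast strain and vector family, this layout gives mostly correct clones where 50 bp hooks give none. The hooks probably recombine poorly because they are short, though their sequence or position could be to blame.

Do not lengthen the hooks where they sit, because the space between promoter and gene tolerates only about 130 bp altogether. Keep the counter-selection too. For these difficult clusters, long arms alone give a lot of empty vector and few or no correct clones.

1. Choose a genomic digest that leaves your cluster on one fragment. Amplify about 1 kb from each cluster boundary, making sure both arms lie on that fragment.

2. Assemble backbone, left arm, ADH1 promoter, short linker, URA3, right arm and backbone, in that order. Keep the arms in their genomic order and orientation, and check that the backbone has no other URA3.

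3. Include a unique restriction site, such as PmeI, in the linker, and linearize there. The arms will lie some way in from the tips, and they still work.

4. Transform VL6-48N spheroplasts with 0.1–0.2 µg of linear vector and 2–4 µg of digested genomic DNA, which are amounts that work.

5. Select on medium lacking tryptophan and containing 1 mg/ml 5-FOA. A vector that simply closes up expresses URA3 again and kills its cell. When both arms recombine, your pigment cluster replaces the cassette and the cell lives.

6. Test colonies by PCR at the left end, the middle and the right end of the cluster, since some background survives 5-FOA.

Take forward the colonies that give all three products.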